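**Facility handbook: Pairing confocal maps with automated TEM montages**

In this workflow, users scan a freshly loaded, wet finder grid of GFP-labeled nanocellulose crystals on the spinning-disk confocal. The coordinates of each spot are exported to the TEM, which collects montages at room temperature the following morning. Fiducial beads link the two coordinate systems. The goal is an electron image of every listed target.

1. Combine equal masses of 2% gelatin and 0.002 mg/mL crystals. Unsupported crystals wander and aggregate as water evaporates, and beads cannot correct independent motion.
2. Hold at 45 °C for 15 minutes to blend, then cool to room temperature.
3. Load 5 µL and blot after 2 minutes, leaving an anchoring layer that electrons can penetrate.
4. Scan immediately, because GFP fades when dry.
5. Collect montages dry, unwashed and unstained, since rewetting could dislodge targets.
6. Match several neighborhoods manually, because residual movement is not well characterized.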